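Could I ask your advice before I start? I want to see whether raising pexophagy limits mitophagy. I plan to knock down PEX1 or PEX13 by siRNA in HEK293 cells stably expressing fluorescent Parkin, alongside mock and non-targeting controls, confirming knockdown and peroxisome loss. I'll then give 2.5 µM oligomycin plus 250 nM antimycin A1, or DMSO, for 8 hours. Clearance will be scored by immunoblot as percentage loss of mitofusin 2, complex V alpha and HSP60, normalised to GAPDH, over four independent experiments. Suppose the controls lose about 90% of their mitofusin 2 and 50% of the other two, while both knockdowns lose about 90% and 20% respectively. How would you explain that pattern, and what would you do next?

Picture a mitochondrion after the drugs arrive. Within minutes it loses its membrane potential, PINK1 begins accumulating, and Parkin follows. Over the next hour or two, mitofusin 2 is ubiquitinated, extracted by p97 and destroyed by proteasomes, with no autophagosome needed. Complex V alpha and HSP60 remain sheltered inside and disappear mainly when the organelle reaches a lysosome, hours later. This difference is large enough to account for the whole disagreement between markers: mitofusin 2 can fall by 90% while the mitochondrion is still there. It shows that Parkin was activated, although one late reading could hide a delay.

In your knockdown cells, that tagged mitochondrion seeks autophagy machinery that may already have spent days handling ubiquitinated peroxisomes. Competition is thus plausible. But the cell has also spent those days with defective peroxisomal metabolism, which could alter its membranes or stress responses. Agreement between PEX1 and PEX13 argues against a gene-specific effect, but both share that metabolic defect. Peroxisome loss also doesn't prove that pexophagy is still running when you add the drugs.

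I'd read the pattern as preserved Parkin activation with impaired downstream mitophagy: clearance falls from 50% to 20%, a reduction of about 60%. Leave mitofusin 2 out of the clearance score. Competition from pexophagy is the leading explanation, though it is not yet established.

Next, suppress pexophagy in the knockdown cells by co-depleting NBR1, which Parkin mitophagy largely does without, and ask whether loss of the two internal markers returns towards 50%. Include NBR1 depletion alone, and compare a knockdown such as PEX19 after verifying that it impairs peroxisomes without raising pexophagy. Confirm ongoing pexophagy with a flux reporter, and use bafilomycin to check that internal marker loss is lysosomal. It should protect complex V alpha and HSP60 while mitofusin 2 still disappears.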